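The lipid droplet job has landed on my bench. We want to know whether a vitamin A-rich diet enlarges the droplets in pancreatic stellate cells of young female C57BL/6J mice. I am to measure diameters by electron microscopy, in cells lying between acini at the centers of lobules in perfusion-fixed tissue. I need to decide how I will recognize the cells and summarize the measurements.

I would normally recognize them by position, cytoplasmic processes and droplets. Is there any reason not to? Mesothelial cells get mistaken for stellate cells in cultures made by digesting mouse pancreas and running a gradient, where surface and interior cells mingle. My tissue is fixed intact. The mesothelium stays on the surface, away from my fields, with no chance to co-purify or grow out. I'll identify the cells by the standard morphology, measure droplets blind to diet, and compare the groups using one mean per mouse.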